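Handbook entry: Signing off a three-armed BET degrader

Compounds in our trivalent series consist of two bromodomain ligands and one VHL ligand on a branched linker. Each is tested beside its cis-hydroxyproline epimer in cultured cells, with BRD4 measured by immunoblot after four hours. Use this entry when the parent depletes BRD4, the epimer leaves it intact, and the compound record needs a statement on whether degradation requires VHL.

An epimer can mislead when a degrader recruits a second ligase, because higher intracellular exposure can then drive enough degradation through the surviving arm to mask the loss. In this series, two of the three arms bind the target, and VHL is the only ligase recruited. Extra epimer has no alternative route to use, so treat it as the usual yes-or-no control.

1. Confirm that both compounds were run at the same doses, for the same time and in the same final DMSO concentration, so that handling cannot explain the difference.
2. Check that the epimer still binds the bromodomains, because the control should lack only VHL binding.
3. Normalize BRD4 to the loading control and then to vehicle. Judge by protein level, since either compound can slow growth by inhibiting its target.
4. Verify the pattern in independent repeats, to exclude a loading or transfer fault.
5. Record the degradation as VHL-dependent. An active parent with an inactive epimer supports that statement, and no additional exposure study is needed.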